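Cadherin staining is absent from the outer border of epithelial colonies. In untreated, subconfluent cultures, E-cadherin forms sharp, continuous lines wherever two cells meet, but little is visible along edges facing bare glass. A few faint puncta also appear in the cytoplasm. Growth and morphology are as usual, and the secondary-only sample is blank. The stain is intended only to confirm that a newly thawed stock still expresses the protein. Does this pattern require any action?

No action is needed. This is the normal pattern for E-cadherin in subconfluent epithelial cells, and it confirms that the thawed stock expresses the protein.

- The free edges are faint because E-cadherin accumulates where it binds E-cadherin on a neighboring cell, and an edge facing glass has no partner.
- The cytoplasmic puncta are consistent with ordinary delivery and recycling of the protein.

Save a representative image and its acquisition settings with the passage number as a reference for future thaws, and use the cells as planned.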